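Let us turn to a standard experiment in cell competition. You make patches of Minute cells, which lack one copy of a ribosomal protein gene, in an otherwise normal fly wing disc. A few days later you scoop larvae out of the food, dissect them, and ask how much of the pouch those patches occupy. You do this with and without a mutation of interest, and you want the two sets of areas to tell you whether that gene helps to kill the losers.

Notice that nobody sexed those larvae. Minute patches occupy much less of the pouch in males, so extra males mimic enhancement and extra females mimic rescue. This is unlikely to reflect induction, since the gap survives autosomal FLP and neutral clones lack it. So sort first, then compare loser area over pouch area within one sex and heat-shock batch. To ask about killing, count apoptotic losers at clone borders separately, where the sexes show no detectable difference. This rests on one laboratory's work, so check brothers against sisters in your own vials.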